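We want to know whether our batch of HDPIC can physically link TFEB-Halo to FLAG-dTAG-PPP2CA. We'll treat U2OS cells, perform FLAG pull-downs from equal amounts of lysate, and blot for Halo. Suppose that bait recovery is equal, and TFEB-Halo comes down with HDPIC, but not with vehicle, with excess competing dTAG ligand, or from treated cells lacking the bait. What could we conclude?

Best answer: Sticky beads are the standard objection, and your bait-free sample answers it.

You are also comparing band strengths after a treatment that can alter how much target exists. Chloroalkane bridges, HDPIC included, deplete TFEB-Halo without detectably dephosphorylating it, and this may well happen in your dishes. It misleads people when their evidence is a weaker band, as on a phospho-blot, because vanished protein then resembles success.

Your evidence would be a band that appears. Having less TFEB-Halo in the treated lysate could make that band harder to see, but could not create it. Depletion therefore can't overturn your positive answer, and you are making no claim about catalysis.

Run the pull-down as written. With that result, you can conclude that the batch links the two fusions.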